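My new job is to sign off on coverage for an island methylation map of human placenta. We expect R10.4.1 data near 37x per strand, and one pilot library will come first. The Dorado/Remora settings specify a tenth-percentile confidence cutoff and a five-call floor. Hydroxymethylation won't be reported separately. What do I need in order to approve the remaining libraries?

I need the pilot's passing calls at each site. The 37x figure hides uneven thinning: that cutoff drives island sites below the floor disproportionately often. With the cutoff held constant across the genome, I'll compare total and passing counts for islands, promoters and the remaining contexts. Only sites that cross below five count as filtering losses, and those that start below get reported apart. A small island loss means I approve and document it. A large one means we change to Rockfish, which retains all calls, as we can do without separate 5hmC.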